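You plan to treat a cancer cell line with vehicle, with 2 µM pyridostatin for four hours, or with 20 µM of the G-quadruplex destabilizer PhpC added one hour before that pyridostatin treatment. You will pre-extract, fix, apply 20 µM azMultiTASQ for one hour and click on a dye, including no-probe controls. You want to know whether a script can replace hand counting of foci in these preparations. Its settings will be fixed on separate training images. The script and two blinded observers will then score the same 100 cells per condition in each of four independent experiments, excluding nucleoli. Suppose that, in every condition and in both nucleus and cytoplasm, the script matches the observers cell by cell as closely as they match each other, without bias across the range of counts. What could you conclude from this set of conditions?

My claim would concern how foci are counted, so I care first about whether the agreement could be artificially good. Settings fixed on separate images rule out tuning the script to the test cells, and blinding keeps the observers from counting toward an expected treatment effect. Comparing cell by cell prevents overcounts and undercounts from hiding in a matching average. Four independent experiments, totalling 1,200 cells, also make one fortunate staining run an unlikely explanation.

The treatments themselves may not behave simply. Pyridostatin stabilizes quadruplexes, which should add foci, but it also occupies the exposed quartets that the probe binds, and so could hide them. With the probe applied after extraction and fixation, I cannot confidently predict the net change, or what PhpC will do on top of it. Would that undermine the comparison? It would matter greatly if I were translating foci into numbers of quadruplexes. Here, though, the script and the observers see the same images, and a masked site is invisible to both. At worst the treatments would produce a narrower range of counts than I expected, and that would still be the range these preparations require me to count.

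The same reasoning covers nonspecific spots and RNA lost during pre-extraction, which affect what the foci mean without invalidating agreement about their number. A treatment could make foci dimmer or more crowded and so trouble the script selectively, but agreement in every condition and both compartments, without bias at high or low counts, excludes any substantial problem of that kind. Nucleoli are left out by both methods. A PhpC-only group would help interpret the pharmacology, but is unnecessary for this decision.

Human counts are an imperfect reference, yet they are exactly what I propose to replace, and the script differs from an observer no more than another observer does. I would conclude with good confidence that it can replace hand counting of non-nucleolar nuclear and cytoplasmic foci in these preparations, over the range tested, and I would adopt it with those settings.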